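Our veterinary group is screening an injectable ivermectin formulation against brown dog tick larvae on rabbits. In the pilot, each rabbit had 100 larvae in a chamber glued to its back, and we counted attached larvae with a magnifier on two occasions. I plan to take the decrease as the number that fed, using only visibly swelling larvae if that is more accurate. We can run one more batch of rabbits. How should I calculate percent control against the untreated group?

A quick calculation from those decreases is likely to make the injection look better than it is, and it could show total control while larvae are still feeding successfully. Many feeders are never seen through a lens. Killed larvae remain fixed to the skin, and latecomers replace departing larvae in your tally. Restricting the count to swelling larvae does not help, because some die and shrivel in place, leaving that category without finishing a meal.

Describe the pilot as attachment observations, with completed feeding unmeasured. Use the next batch to collect the fed larvae themselves.

Give equal numbers of larvae to about ten injected and ten untreated rabbits at the same time. House them singly over water trays so that anything leaving a chamber is caught and traceable. From the day of infestation, collect detached larvae from chambers and trays twice daily until no live ones remain feeding. Sort them into replete and flat.

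Percent control is 100 × (C − T) / C, with C the mean replete count per untreated rabbit and T the mean per injected rabbit. Incubate each rabbit's replete larvae separately until molting is over, and apply the same formula to nymphs per rabbit. This second figure includes larvae that fed but failed to develop.

Your sample size is the number of rabbits. Say how many yielded replete larvae, and assay plasma drug in all injected animals, since one faulty injection could explain every survivor. Before trusting the percentage, make sure that each untreated rabbit yielded fed larvae, and check whether the groups differ in the proportion of applied larvae you found again.

How far subtraction errs is poorly established, and it may differ with host and tick. Calculating both ways in this batch will show you, but report the recovery figure as efficacy, and only for chamber conditions.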